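Dear Student,

A kidney stone ground briefly by hand leaves coarse grit, and its culture can be sterile when a bead-beaten portion grows colonies. The few living microbes are probably still inside the grit. When a target is scarce, slightly poorer access can turn a yes into a no. Bear that in mind for your timetable.

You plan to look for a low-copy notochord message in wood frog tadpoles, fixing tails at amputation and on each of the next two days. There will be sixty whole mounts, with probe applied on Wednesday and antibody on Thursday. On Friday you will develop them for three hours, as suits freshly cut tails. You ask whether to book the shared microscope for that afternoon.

That booking assumes that sealed samples will answer as quickly as exposed ones. Enclosure weakens a signal, and a marginal signal may vanish. Your healed notochords resemble the grit, except that the difficulty is getting reagents in, and you must keep the tissue whole. Friday's photographs could record a disappearance that never took place. I know this of Xenopus, and only suspect it of your species.

Build the timetable around the healed tails, and pilot them before you book. In Xenopus, one- and two-day stumps give up their signal after 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and some 24 hours in BM Purple with levamisole. Compare that schedule with yours on spare two-day stumps, including sense controls. If specific colour appears only with the longer one, adopt it, allow extra washing time, and reserve the microscope for a day after development begins.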